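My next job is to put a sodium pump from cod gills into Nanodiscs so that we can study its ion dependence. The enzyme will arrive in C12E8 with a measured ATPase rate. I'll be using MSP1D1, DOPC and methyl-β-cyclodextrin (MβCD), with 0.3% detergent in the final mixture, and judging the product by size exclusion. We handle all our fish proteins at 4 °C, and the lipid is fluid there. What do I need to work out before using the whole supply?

I need to pick an assembly temperature deliberately. Fluid DOPC doesn't settle the matter, because empty discs made by MβCD removal of C12E8 come out scarcer and more heterogeneous in the cold. I also wouldn't count on extra hours to make up for it. A short spell at 30 °C is the normal starting point, but I don't know whether a cold-water enzyme will benefit from that or tolerate it.

So I'll split off three identical 100 µl portions and let them sit for 5 minutes at 4, 20 and 30 °C. At 18.6 mM per percent, my detergent is about 5.6 mM. Each tube therefore gets 5.6 µl of 100 mM MβCD, immediate mixing, and 10 more minutes at its own temperature.

I want two readouts. The 280 nm traces will show whether cooling flattens and widens the disc peak. Resolubilised ATPase activity, set against the starting enzyme, will show whether warming damages the pump.

If all three look bad, I'll revisit my detergent, scaffold and lipid amounts. If cooler is just as good, or warmth loses activity, I'll take the coolest tube that gives adequate discs as my guide. Otherwise, the full preparation goes at 30 °C.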